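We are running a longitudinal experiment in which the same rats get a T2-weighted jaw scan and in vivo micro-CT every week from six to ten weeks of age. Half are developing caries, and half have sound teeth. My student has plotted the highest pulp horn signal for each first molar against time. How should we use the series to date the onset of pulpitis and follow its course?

Curves like these arise by sampling, week after week, a spot that is already bright in almost every healthy young rat molar. Moderate decay barely changes its appearance, so they cannot date onset. That requires histology.

Align each tooth's scans and outline the bright territory across slices, alongside sound teeth of that age. Record when it expands beyond the horn, which suggests advancing inflammation even while your curve stays flat. Then record any focal darkening at an exposure, which points to the severest stage. This reading is still qualitative, so confirm it in terminal sections.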